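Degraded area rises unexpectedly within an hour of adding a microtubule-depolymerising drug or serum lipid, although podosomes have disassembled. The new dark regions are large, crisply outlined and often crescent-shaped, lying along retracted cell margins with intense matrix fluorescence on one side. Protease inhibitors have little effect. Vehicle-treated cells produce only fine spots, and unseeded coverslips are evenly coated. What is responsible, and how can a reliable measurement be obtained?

The cells are almost certainly pulling the matrix off the glass. Microtubule depolymerisation releases GEF-H1, and serum lipids such as lysophosphatidic acid signal through their receptors, both activating RhoA and myosin II. The resulting contraction disassembles podosomes and tears the coating, leaving a dark crescent with displaced matrix piled along one edge. Proteolysis would remove fluorescence without concentrating it nearby, and should respond to protease inhibitors.

To confirm this and obtain a usable measurement:

1. Pretreat for 30 minutes with 10 µM Y-27632 or 20 to 50 µM blebbistatin, alongside a sample given 10 to 25 µM GM6001. Tears should diminish when contraction is blocked, while fine spots should be sensitive to GM6001. Use the contractility inhibitors only for diagnosis, since they also affect podosomes.
2. Anchor the coating more firmly in all groups. Treat acid-washed glass with 50 µg/mL poly-L-lysine for 20 minutes, then fresh 0.5% glutaraldehyde for 15 minutes, washing after each. Apply a thin gelatin layer, drain the excess and quench with sodium borohydride. If it still lifts, use aminosilanised glass. Check that control cells still degrade it, because extra crosslinking slows digestion.
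3. Reduce the pull by finding the lowest dose that gives the intended effect, checking microtubule loss by tubulin staining where relevant.
4. Measure only new degradation. Image the same fields before treatment and every 5 to 10 minutes afterwards, or fix a parallel coverslip at the time of addition. Spots formed earlier persist after podosomes disappear and can mask inhibition.
5. Outline tears and their bright folds on blinded raw images, and exclude them from both background estimation and the degradation mask. Size filters alone are unreliable because digested spots merge. Normalise to cell number in the remaining regions, since retraction shrinks cell area. Report the fraction of cells excluded and compare results with and without exclusion, which may remove the strongest responders.

Existing images may be salvageable by scoring fine spots alone, although tearing can erase those too. If tears and digestion cannot be separated, report that condition as unquantifiable by imaging. If damage remains extensive, measure fluorescent fragments released into the medium, spinning out debris first and subtracting a protease-inhibited control. The crescents themselves should be reported as mechanical displacement.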